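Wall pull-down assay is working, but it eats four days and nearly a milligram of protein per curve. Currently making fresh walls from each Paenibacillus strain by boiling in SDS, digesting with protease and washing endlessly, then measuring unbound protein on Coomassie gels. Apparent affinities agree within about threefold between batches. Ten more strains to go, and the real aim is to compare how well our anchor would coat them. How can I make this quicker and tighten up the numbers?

Switch to whole cells and a fluorescent anchor, read by flow. That measures coating directly, takes an afternoon and removes the wall preparation, probably your main source of variation. Stripped walls can also expose sites that an S-layer or capsule would normally hide.

Make one batch of GFP fusion or lightly dye-labeled anchor and freeze aliquots. Harvest strains at the same growth phase, checking for spores and chains. Mix about a million cells in 100 µl PBS/0.1% BSA with eight threefold dilutions starting at 3 µM. For a 50 kDa protein, that's under 25 µg per curve. Incubate for 30 to 60 minutes, wash once and read promptly with consistent timing. Use free GFP or excess unlabeled anchor to assess background.

Run three independent cultures, with one previously measured strain on every plate as a reference. Compare plateau fluorescence and the fraction of cells coated at your intended working concentration, as well as apparent affinity, since capacity may matter more for coating. Bigger cells bind more, so check size and evenness of coverage by microscopy.

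Without a cytometer, read washed cells in a plate reader and normalize to OD, using denser suspensions. Try two of your finished strains first to see how the methods compare, and save wall preparations for poor binders where you need to distinguish missing ligand from blocked access.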